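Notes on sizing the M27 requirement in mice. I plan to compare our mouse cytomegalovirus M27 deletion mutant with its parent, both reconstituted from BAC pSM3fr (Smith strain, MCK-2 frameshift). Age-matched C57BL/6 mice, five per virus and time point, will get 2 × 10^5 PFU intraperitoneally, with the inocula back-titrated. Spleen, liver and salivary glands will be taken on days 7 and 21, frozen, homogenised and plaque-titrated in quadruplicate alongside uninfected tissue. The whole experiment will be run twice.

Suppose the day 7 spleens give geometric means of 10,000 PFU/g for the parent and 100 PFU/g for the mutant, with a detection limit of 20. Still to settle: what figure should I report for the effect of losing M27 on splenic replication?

Plaque titration counts infectious virus per gram, so the ratio of geometric means measures the difference in splenic load. Both viruses carry the MCK-2 frameshift, which mainly lowers salivary gland titres, so it cannot explain a gap between them. The mutant mean is also five times the detection limit, making it a measured value.

I will report a 100-fold (2 log10, or 99%) reduction in day 7 splenic titre on losing M27, in C57BL/6 mice on the pSM3fr background. The confidence interval will come from the log titres of individual mice, with quadruplicates averaged within each animal and the two experiments treated as blocks.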